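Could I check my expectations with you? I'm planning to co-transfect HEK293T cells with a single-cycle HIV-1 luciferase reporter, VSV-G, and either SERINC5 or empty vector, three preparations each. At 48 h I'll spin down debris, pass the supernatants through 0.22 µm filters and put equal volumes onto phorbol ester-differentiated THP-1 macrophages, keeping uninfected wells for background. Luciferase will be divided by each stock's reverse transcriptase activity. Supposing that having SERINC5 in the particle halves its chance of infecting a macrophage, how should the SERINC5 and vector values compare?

The signal begins with particles budding from HEK293T cells, which have little SERINC5 of their own. Transfected SERINC5 should enter those particles, given that the usual reporters carry luciferase in place of nef. Spinning and filtration lose some virus, but reverse transcriptase measured in the filtered stock accounts for both losses and yield differences.

Vesicles and soluble factors also pass through the filter and could alter macrophage susceptibility. To distort the ratio, however, they must differ between the stocks enough to rival a twofold effect. Both groups receive equal volumes of similarly conditioned medium containing VSV-G, and HEK293T cells are weak cytokine producers. A SERINC5-specific vesicle effect is possible, but nothing here suggests a large one.

At the macrophage, some luciferase protein may arrive ready-made, which uninfected wells would not reveal. This would pull the ratio towards one, but it would need to be a substantial share of the signal. After washing and two or three days of expression, newly made enzyme should dominate, and a well containing a reverse transcriptase inhibitor would confirm that.

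With no second round of infection, light output tracks successful infections at nonsaturating doses. The SERINC5 stocks should therefore give about half the vector value for background-subtracted luciferase per unit reverse transcriptase.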